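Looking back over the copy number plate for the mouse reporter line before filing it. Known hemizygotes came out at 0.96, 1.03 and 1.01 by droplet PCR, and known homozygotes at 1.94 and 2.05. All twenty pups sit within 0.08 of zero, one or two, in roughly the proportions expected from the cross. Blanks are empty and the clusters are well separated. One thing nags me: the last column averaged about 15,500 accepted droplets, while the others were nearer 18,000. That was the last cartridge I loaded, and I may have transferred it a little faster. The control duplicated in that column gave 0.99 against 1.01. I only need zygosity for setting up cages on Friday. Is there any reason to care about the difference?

No, your calls are sound. About 15,500 accepted droplets is comfortably above the usual minimum of 10,000. Copy number comes from the fractions of droplets positive for target and reference in the same well, so losing some droplets only widens the confidence interval very slightly.

A quicker transfer could well explain the lower count, but the control in that column reading 0.99 against 1.01 shows it made no practical difference. With every pup within 0.08 of a whole number, nothing needs rerunning. File the plate and set up Friday's cages as called.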